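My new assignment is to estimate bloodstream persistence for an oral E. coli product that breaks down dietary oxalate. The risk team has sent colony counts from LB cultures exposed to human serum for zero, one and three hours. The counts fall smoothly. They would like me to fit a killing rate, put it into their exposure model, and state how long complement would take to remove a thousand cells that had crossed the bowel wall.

A clearance time only exists if the population shrinks, and I don't yet know that it would. The modeled cells come from a gut, whereas the measured ones came from LB. Growing a strain in glucose minimal medium can turn serum killing into replication, so my fitted rate could have the wrong sign. Wider error bars would not repair that.

I'll request matched LB and M9 glucose cultures, washed and assayed without a rich-broth recovery, on several days. For each, I'll calculate F = CFU(t)/CFU(0) and, if the curve is roughly log-linear, the net rate ln(F)/t. The condition with the highest survival will feed the model. If its F is one or more, I'll report that complement alone gives no clearance time over the measured period.

The best input would come from uncultured fecal bacteria of mice carrying only this strain. Such cells appear to track M9 cultures, but the evidence is slim enough to warrant checking ours. I'll also state that growth in serum identifies a hazard without showing that escape or illness occurs.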